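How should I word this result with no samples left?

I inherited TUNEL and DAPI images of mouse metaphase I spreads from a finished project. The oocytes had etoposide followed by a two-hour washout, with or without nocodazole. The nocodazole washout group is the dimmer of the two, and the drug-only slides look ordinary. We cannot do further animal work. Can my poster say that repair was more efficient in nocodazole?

No, because those oocytes probably contain damage that the stain missed. When damaged bivalents recover without microtubules they become disorganised, and TUNEL can fade more than it does during real repair. Reduced enzyme access is the presumed reason. Your drug-only slides cannot exclude this, since the change requires damage as well as spindle loss. Slides fixed before recovery cannot exclude it either.

Reopen the DAPI images and record the fraction of bivalents that remain cruciform in each group, paying most attention to the nocodazole washout. Show that beside the intensities. If structure is disrupted, you could write: "TUNEL was lower after recovery in nocodazole. This probably reflects reduced labelling of altered chromosomes and does not demonstrate better repair."

Avoid claiming impaired repair, which TUNEL alone cannot show, and leave the values unadjusted, since there is no established correction. List comet assays as the next step. They bypass enzyme access, and would let someone compare (recovered − undamaged)/(freshly damaged − undamaged) between the two assays.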